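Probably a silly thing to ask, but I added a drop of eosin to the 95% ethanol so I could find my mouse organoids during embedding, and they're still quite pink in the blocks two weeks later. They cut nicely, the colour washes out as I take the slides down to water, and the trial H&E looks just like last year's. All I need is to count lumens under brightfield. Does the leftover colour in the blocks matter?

No, it doesn't matter. Adding eosin during dehydration is a standard way to keep tiny specimens visible, and they stay pink because the dye is essentially insoluble in wax. It won't harm the blocks in storage, and your trial H&E has already shown that it washes out and leaves the staining unchanged.

It would only need a second thought if you later used these blocks for fluorescence, since residual eosin fluoresces. You'd just check a dewaxed, unstained section first.

Carry on as you are, and use the pink to tell when you've trimmed into the organoids. When counting, space your sections widely enough that you don't score the same lumen twice.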